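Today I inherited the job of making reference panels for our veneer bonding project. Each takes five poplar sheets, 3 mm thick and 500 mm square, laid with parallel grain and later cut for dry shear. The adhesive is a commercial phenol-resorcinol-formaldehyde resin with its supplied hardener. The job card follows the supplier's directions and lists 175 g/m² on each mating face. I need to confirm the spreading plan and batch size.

Spreading both faces of poplar veneer makes me pause. That can cause severe delamination when citric acid is the entire binder and the joint depends on esterifying the wood's own polymers. For such a panel, I would treat one face per joint and press it against untreated wood.

These panels use a resorcinol resin with a hardener, however. It cures into an adhesive layer of its own, and spreading both sides is an ordinary way to wet them properly. The concern does not apply, so I will follow the card.

Each face measures 0.25 m² and needs about 44 g. Four joints give eight faces, which comes to 350 g of mixed adhesive per panel, plus a little for the roller and pot. The three inner sheets get resin on both sides, and the two outer sheets get it only on their inward sides.

I will take the mixing ratio, assembly time, pressure and cure from the supplier's instructions, and work with gloves and ventilation. After conditioning, I will inspect the edges and cut the shear specimens as usual.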